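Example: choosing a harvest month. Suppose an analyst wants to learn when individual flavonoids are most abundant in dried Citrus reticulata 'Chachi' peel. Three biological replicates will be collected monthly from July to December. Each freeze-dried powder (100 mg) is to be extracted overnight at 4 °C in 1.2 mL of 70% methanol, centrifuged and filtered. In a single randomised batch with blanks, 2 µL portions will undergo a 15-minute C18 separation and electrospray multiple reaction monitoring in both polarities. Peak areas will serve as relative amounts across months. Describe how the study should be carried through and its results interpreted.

Six months with three replicates give 18 extracts. The analyst should sample comparable fruit each month, keep the powders cold, dry and dark, and extract them together. Equal dry masses and solvent volumes then make peak areas comparable per gram of dried peel.

Since raw areas are being compared, instrument drift deserves a moment's thought. Eighteen 15-minute injections take 4.5 hours, or roughly six with blanks and re-equilibration. Over that time, an equilibrated instrument would typically drift by a few percent to perhaps ten percent. To imitate a seasonal trend, the drift would also have to line up with harvest month, and randomisation scatters each month's replicates through the run. It will therefore add a little noise without creating or concealing a substantial seasonal change. Small retention shifts do not matter either, because each peak is followed by its mass transition and integrated where it elutes. The batch can be run as designed.

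Each flavonoid should be integrated consistently, using one quantifying transition in whichever polarity suits it, with peaks within the linear range and well above the blanks. The analyst then plots the three replicates and their mean for each month. Log areas can be compared by one-way analysis of variance, controlling the false discovery rate across compounds, followed by Tukey comparisons between months.

Comparisons belong within a compound. A threefold larger nobiletin area in one month means roughly three times as much nobiletin per gram, whereas a larger area for nobiletin than for hesperidin does not rank the two, because they ionise differently.

The result is a seasonal profile for each flavonoid. The best harvest month for a given compound is the one with its highest mean area, and where neighbouring months cannot be distinguished, they should be reported together as the harvest window.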